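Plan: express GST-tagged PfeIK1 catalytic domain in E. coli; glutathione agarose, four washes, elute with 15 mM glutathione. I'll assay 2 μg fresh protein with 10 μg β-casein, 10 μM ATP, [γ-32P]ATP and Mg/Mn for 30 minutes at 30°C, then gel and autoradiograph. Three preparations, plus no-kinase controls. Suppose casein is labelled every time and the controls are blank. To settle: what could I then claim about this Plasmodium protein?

The no-kinase controls exclude activity in the casein and nonenzymatic labelling, so the question is what in your protein preparation produces the band. A single affinity step does carry over some E. coli proteins, and three preparations would share them. To explain the result, though, a contaminant would have to survive four washes and transfer appreciable phosphate to casein at 10 μM ATP. E. coli has few serine/threonine kinases, its histidine kinases are specific for their response regulators, and the usual passengers, such as DnaK and GroEL, are not effective casein kinases. This is why bacterial expression is a good setting for the assay. Contamination would be a serious explanation mainly for a trace signal requiring a very long exposure, and is unlikely for a clear band.

The other possibility is that an autophosphorylated fragment of the fusion runs alongside casein, since GST-containing breakdown products can be about that size. It would have to be well labelled and coincide with the stained casein band, which is unlikely. One lane containing kinase without casein would reveal it.

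You could claim that the recombinant PfeIK1 catalytic domain has protein kinase activity in vitro and phosphorylates β-casein under these conditions. A catalytically inactive mutant, such as a substitution of the conserved ATP-binding lysine, purified in parallel, would be the standard confirmation for publication, and I would expect it to be blank. The result would not yet show that PfeIK1 phosphorylates eIF2α, how the full-length protein is regulated, or what it does in the parasite, because casein is a permissive generic substrate.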